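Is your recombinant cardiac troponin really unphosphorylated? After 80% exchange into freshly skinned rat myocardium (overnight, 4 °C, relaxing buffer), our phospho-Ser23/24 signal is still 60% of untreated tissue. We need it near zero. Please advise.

Troponin expressed in E. coli carries no Ser23/24 phosphate, so the likeliest explanation is phosphorylation during your exchange. Freshly skinned myocardium retains kinases, and relaxing buffer supplies them with MgATP all night, even at 4 °C. With 80% replacement, native protein alone should leave roughly 20% of the original signal.

Getting near zero means dephosphorylating both the incoming and the remaining native protein. Do this after exchange, since treating beforehand leaves all night for rephosphorylation. Wash out ATP with rigor buffer, then remove EGTA, which chelates the manganese the enzyme needs. Treat the tissue with 3,000 units/mL lambda phosphatase and 1 mM MnCl₂ in EGTA-free buffer for one hour at room temperature. Wash three times for ten minutes in relaxing solution and measure promptly. This also affects other myofilament proteins, so treat your controls identically.

To limit phosphorylation during exchange, skin thoroughly in 1% Triton X-100, wash out ATP and creatine phosphate, and exchange in ATP-free buffer containing EGTA. Adding 20 to 30 mM BDM helps limit rigor tension. If you need relaxing conditions, include about 1 µM staurosporine, bearing in mind that carryover can inhibit later PKA treatment. Leave phosphatase inhibitors out until extraction.

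To confirm the cause, blot the stock protein, a PKA-treated aliquot, and tissue exchanged with and without ATP. Normalize to total troponin I and include a dilution series, because a saturated untreated signal would inflate your 60%. A clean stock and lower signal without ATP point to tissue kinases. If the stock gives a band that survives phosphatase, the antibody is recognizing unphosphorylated protein, so switch to Phos-tag. If phosphatase removes it, send us the blot and lot number.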